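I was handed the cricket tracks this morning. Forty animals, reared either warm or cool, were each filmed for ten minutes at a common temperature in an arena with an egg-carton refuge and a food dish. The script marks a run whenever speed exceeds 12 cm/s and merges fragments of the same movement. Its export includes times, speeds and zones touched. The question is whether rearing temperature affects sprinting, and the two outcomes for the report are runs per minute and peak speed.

Do I need the track surrounding each run? I would if I were inferring where the crickets went, because a speed threshold can clip off departure and arrival, making a dish-to-refuge trip look like activity at the refuge. I would then relabel with about a second added at each end.

But my outcomes are rate and peak speed. Neither uses a zone label, and the peak already lies inside the detected run. I will keep the runs as they are, calculate both outcomes per cricket, and compare the rearing groups.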